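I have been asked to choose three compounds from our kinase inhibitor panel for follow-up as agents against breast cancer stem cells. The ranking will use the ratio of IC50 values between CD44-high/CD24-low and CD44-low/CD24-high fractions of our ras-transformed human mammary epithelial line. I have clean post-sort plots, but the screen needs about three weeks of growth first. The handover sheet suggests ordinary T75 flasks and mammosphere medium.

My ratios only mean something if the fractions are still distinct at dosing, so that medium has to change. Once attached in it, stem-like cells produce epithelial CD24-high progeny within two weeks, and sorted non-stem cells die. I would be screening a mixture with no comparator.

I will start above 99.5% purity and grow both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. That can hold both phenotypes for about a month, which covers my schedule. Each fraction's growth will set its splits.

The evidence is thin and labs disagree, so I need to verify this in our line. I will stain for CD44 and CD24 weekly and at dosing, gating against parental cells. If CD24 rises or epithelial islands appear in the stem-like flasks, I will check the medium before re-sorting. Spare stem-like cells should also form spheres again after dissociation, while non-stem cells should make only tiny aggregates. Then I can rank compounds.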